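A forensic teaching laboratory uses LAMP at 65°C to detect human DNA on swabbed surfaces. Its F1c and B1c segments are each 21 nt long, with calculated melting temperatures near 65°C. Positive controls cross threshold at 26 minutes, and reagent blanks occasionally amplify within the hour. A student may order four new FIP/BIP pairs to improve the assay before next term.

Question 1. Which four pairs should the student order?

Answer. She should shorten F1c and B1c together, from their 5′ ends, to about 17, 15-16, 14 and 12 nt. The corresponding melting temperatures should be near 57, 52, 47 and 40°C, calculated by the nearest-neighbor method on each segment in isolation. AT-rich segments may need additional bases. F2, B2, the outer primers and the loop primers stay the same. Before ordering, she should examine the entire FIP and BIP closely for dimers, because these are the longest and most abundant primers in the tube.

Question 2. Why is this more useful than small adjustments around 21 nt?

Answer. The fastest or cleanest version often lies well below conventional lengths, where small adjustments never reach. The segments form stems by folding onto their own strand, so they are probably more stable than a calculation for two free strands implies. Removing bases may also reduce misfolding and interactions between primers. Some sets lose their background only near a Tm of 40°C, but at around 10 nt the reaction tends to slow. These figures have not been established across many targets, enzymes or temperatures, so she has to find her own optimum.

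Question 3. How should she pick and verify the winner?

Answer. She should run replicate positives and no-template controls with every pair for 90 minutes, because neither speed nor background follows length smoothly. Each pair takes the grade of its worst control. From best to worst, the grades are minimal signal, weak endpoint signal, amplification after 45 minutes and amplification before 45 minutes. The winner is the fastest within the cleanest grade, and it may be a couple of bases shorter than the fastest overall. If no pair is clean, she needs a different target site. Otherwise, she should run about 20 negatives and measure the detection limit in swab extract. A gel helps with doubtful wells, since true products form ladders and false ones tend to smear.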